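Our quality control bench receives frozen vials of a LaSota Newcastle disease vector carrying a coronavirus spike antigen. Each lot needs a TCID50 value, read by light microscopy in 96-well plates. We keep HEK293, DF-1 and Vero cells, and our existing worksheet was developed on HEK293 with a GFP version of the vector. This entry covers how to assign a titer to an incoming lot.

The usual approach is to reuse the reporter's worksheet, but a vaccine construct may only round isolated HEK293 cells, so positives get missed. DF-1 may show nothing.

1. Seed 15,000 Vero cells per well in 100 µL of glutamine-supplemented, serum-free VP-SFM, because this pairing makes infection easier to see.
2. Next day, replace the medium with 100 µL of tenfold dilutions containing 1 µg/mL TPCK-trypsin, using eight wells each. Give mocks trypsin too, so its effects are not mistaken for infection.
3. Include the spike construct as the positive control, since its aggregates may be smaller than the reporter's.
4. Incubate at 37°C and score aggregates or monolayer disruption on days 4 and 7. Look carefully, because each missed well lowers the titer by about 25%.
5. Calculate log10(TCID50/mL) = x + S + 0.5 for this layout. Here x is the log10 reciprocal of the last fully positive dilution, and S sums positive fractions from that dilution onward, inclusive.
6. Check each new construct on triplicate plates across cells and media, because this recommendation rests on limited evidence.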